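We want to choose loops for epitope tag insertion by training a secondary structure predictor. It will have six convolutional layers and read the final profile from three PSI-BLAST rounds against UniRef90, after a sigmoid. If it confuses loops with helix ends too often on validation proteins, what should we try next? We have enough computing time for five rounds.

Consider what more searching buys: broader coverage of a family, when your question concerns one member. Pooling increasingly remote examples probably washes out local detail. A distant homolog may continue a helix where your protein has a loop, so five rounds could make your insertion sites less reliable.

I would go earlier. Secondary structure accuracy can fall with each later round, and the first two profiles together can beat the third by one or two points. Rerun with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, writing profiles with `-out_ascii_pssm`. Give the network both 20-column log-odds blocks alongside the one-hot sequence. Leave the scores raw, which may help slightly.

Not every lab sees this benefit, so retrain with several seeds and compare the stack with each early round alone and with your original input on validation proteins before picking sites.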